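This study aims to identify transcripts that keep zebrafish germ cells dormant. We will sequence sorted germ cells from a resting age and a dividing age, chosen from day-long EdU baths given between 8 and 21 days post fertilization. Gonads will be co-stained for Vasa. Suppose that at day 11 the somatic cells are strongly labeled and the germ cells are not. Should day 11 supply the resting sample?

That pattern will not qualify an age as resting. Larval zebrafish germ cells can multiply without EdU labeling despite well-labeled soma, so we could end up sequencing two dividing populations.

We will count germ cells in untreated siblings at days 10 and 12, and score phospho-histone H3 in Vasa-positive cells of unexposed larvae. Because labs get differing results, we will also test whether our EdU protocol labels germ cells during known growth.

Day 11 will remain a candidate only if counts are flat and phospho-histone H3 is scarce. If counts rise, we will reject it.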